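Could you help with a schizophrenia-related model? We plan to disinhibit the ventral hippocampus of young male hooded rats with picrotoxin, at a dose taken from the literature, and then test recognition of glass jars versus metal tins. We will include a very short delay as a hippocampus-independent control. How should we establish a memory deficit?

Ordinarily you would compare preference scores, but side effects could mimic forgetting. In male Lister hooded rats, 100–150 ng per side reduces sampling and can cause seizure-related shaking in most, without aversive stress. Labs disagree, so pilot against saline, scoring signs for 30 minutes, sampling and locomotion. If problems emerge, try less drug and equal sampling. Weak preference without signs, undersampling or hyperactivity would bring me round to a real deficit.

Dorsal inactivation impairs preference even at one minute, so check your control with dorsal muscimol. Run both checks before claiming amnesia.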